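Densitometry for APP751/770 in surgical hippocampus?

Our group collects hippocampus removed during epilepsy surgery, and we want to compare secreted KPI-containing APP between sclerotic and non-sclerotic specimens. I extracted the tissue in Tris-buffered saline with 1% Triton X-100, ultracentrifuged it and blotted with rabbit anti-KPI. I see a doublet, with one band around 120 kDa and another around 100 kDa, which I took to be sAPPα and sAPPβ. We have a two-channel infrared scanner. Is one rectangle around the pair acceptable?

Best answer: One rectangle could overestimate secreted APP twice over. In human cortex, anti-KPI can pick up a band near 100 kDa that neither sAPPα nor sAPPβ antibodies recognise. It might be immature APP or the KPI-containing relative APLP2, and including it could create or hide a group difference. The upper band, meanwhile, can hold full-length APP alongside both secreted forms. Cleavage removes just 5–10 kDa and glycosylation also affects mobility, so size will not sort them out.

The extra band is known from one antiserum and a few frontal cortex extracts, so establish the pattern in hippocampus yourself.

1. Assume that your Triton supernatants contain full-length APP despite the spin. If you can prepare detergent-free, high-speed supernatants, test them with an antibody to APP's intracellular C-terminus.

2. Separate pooled extract on a 7.5% gel. Detect rabbit anti-KPI in one channel and mouse cleavage-specific anti-sAPPα in the other. Give anti-sAPPβ parallel lanes if it is also rabbit. If tissue is short, co-probe the study membranes.

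3. Find the KPI band that coincides with the upper sAPPα band, and note its ladder position. Ignore closeness to the lower sAPPα band, which comes from APP695 and has no KPI domain.

4. While still blinded, decide what to do with lanes where the doublet merges.

5. Use one tight rectangle of constant size on the upper KPI band, with its bottom edge in the intensity dip above the 100 kDa band. Sample background away from both, and confirm the overlap on each co-probed membrane.

6. Log the lower band as unidentified, so you can see how much it would have added.

7. Normalise for loading and label the result "APP-KPI immunoreactivity". It pools APP751 and APP770, cleaved or otherwise.

For your secretion question, compare the upper band from each cleavage-specific antibody. A rise with anti-KPI alone cannot answer it.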